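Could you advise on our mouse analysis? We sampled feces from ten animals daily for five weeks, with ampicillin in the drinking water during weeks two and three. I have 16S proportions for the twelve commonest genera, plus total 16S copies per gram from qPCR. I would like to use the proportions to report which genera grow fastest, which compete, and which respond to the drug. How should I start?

Start with the qPCR totals. Divide them by their overall mean to get N, and calculate its variance. Antibiotics can push this near or above 1, where growth rates fitted from proportions may bear no resemblance to those fitted from abundances.

Interactions usually survive fairly well, and drug effects best, even though load multiplies only the interaction term of a Lotka-Volterra model. The evidence is limited, so check this in your mice:

1. Smooth the proportions as (p + 0.001)/1.012.
2. Choose as reference D the always-present genus whose Δlog p/Δt varies least.
3. Ridge-regress Δlog(pᵢ/p_D)/Δt on the preceding proportions and an ampicillin indicator. The intercept estimates growth relative to D.
4. Ridge-regress Δlog(Npᵢ)/Δt on the preceding abundances Np and that indicator. In both fits, tune separate growth, interaction and drug penalties by holding out whole mice.
5. Subtract D's coefficients from the absolute fit, then correlate the fits within each parameter class.

If the variance approaches 1, leave out the growth ranking from proportions. Report strong interactions and drug responses as differences from D.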